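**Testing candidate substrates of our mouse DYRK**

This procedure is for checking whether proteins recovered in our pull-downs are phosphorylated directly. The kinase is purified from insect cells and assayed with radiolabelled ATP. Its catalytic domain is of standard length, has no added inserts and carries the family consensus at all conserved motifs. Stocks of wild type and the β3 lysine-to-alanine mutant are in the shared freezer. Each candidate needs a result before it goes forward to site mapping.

The consensus motifs and uninterrupted core mark this as a conventional kinase. Lysine mutants can retain substantial activity in divergent DYRKs with altered motifs or large inserts, which justifies comparing several possible controls for those enzymes. Ours has neither feature, so use the stock mutant and expect near-background activity.

1. Run a wild-type time course with the candidate and choose a time in the linear range, so that signal reflects reaction rate.
2. Set up replicate reactions with equal amounts of wild type and lysine mutant, so that differences cannot be attributed to enzyme loading.
3. Include the candidate with a mock purification to measure background, and kinase alone to identify autophosphorylation bands.
4. Stain the gel to confirm equal substrate loading, then quantify one unsaturated exposure, because saturation hides differences.
5. Subtract the mock signal. Send the candidate for site mapping if wild type labels it reproducibly and the mutant lane is near background, since this ties the labelling to our kinase's activity.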